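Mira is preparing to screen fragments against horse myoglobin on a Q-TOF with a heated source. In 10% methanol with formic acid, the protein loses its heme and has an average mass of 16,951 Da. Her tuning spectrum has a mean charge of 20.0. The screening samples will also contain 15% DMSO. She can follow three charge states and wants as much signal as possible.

Question 1. Should she follow 19+ to 21+, go higher, or go lower?

Answer. She should provisionally go lower. Although DMSO concentrates as droplets dry, 15% can remove two or three charges, even from acid-unfolded protein. Multiplying 20.0 by 0.85–0.9 predicts a mean of 17–18. Her tuning peaks would fade while lower states grew.

Question 2. Where would the new central peaks appear?

Answer. She uses m/z = M/z + 1.007 with the heme-free mass. This puts 18+ at 942.7 and 17+ at 998.1. The third choice is probably 16+ at 1060.4 or 19+ at 893.2.

Question 3. How should she settle the choice?

Answer. She must measure, because findings differ between laboratories and the multiplier is only a guide. She sprays myoglobin in the actual 15% DMSO mixture with the screen's source settings and records every charge state. The intensity-weighted mean, Σ(zI)/ΣI, tests her prediction. She then takes the adjacent trio with the most signal, making sure that it holds the tallest peak and is not beaten by either neighbouring trio.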